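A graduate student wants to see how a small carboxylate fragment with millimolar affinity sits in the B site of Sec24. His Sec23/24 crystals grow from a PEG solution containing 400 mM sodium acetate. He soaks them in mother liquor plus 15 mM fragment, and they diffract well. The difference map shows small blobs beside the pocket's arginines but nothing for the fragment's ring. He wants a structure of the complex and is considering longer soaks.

**1. Why might a longer soak fail too?**

The arginines bind carboxylates, and acetate outnumbers the fragment more than twentyfold. The blobs may well be acetate ions. Extra time does not change an equilibrium competition, in which apparent Kd = Kd × (1 + [acetate]/Kd,acetate). The empty-looking pocket therefore does not show that the fragment cannot bind.

**2. What should he do instead?**

He should make a stabilizing solution with NaCl in place of sodium acetate, keeping the PEG and holding the pH with a suitable non-carboxylate buffer. He should move crystals into it gradually, wash them through several fresh drops and then add the fragment. The fragment stock and cryoprotectant must also be free of acetate, and the cryoprotectant should contain fragment.

**3. How can he tell whether it helped?**

Acetate's affinity is not established, so success is not assured. He should compare crystals in each salt at equal ionic strength, with and without fragment, using NaCl to match the fragment's sodium. Ring density that appears only with fragment in chloride would support competition.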